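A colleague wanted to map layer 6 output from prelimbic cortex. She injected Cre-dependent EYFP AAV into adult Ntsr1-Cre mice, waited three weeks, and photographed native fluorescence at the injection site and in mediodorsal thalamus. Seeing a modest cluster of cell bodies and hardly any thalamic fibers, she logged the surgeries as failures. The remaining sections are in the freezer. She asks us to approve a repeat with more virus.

Stain the stored sections and image nucleus accumbens alongside thalamus before repeating any surgery. These injections may have worked, because Ntsr1-Cre does not reliably select layer 6 in prefrontal cortex.

Labs disagree about what it labels there. With GN220, labeling can be limited to a small layer 5a population with dense accumbens axons. With a line listed as GN209, it is mostly corticothalamic layer 6, with some layer 5. Few animals support either description, and founder line is an untested explanation, so she should confirm her strain and still examine the tissue.

She should amplify EYFP with an antibody, since native fluorescence misses fine fibers, and counterstain for calbindin, Ctip2 and FoxP2. Layer 5a is the gap between the first two bands, while FoxP2 marks layer 6. She should also count the labeled cells, as too few can leave the thalamus blank.

Layer 5a cells with rich accumbens innervation would indicate a successful injection into an unintended population. In that event, FoxP2-Cre would serve her aim better, although its axons also reach the ventral tegmental area.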